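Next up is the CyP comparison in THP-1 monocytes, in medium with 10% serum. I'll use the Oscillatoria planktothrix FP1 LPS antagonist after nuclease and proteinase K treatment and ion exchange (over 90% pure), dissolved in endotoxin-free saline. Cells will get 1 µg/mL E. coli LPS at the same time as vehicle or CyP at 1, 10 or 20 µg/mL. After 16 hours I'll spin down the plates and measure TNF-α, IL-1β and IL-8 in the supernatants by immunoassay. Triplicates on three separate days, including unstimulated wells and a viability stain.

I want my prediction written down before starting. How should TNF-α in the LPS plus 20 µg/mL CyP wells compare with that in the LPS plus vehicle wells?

The TNF-α assay will report what the cells have released over 16 hours, mostly from an early burst driven by TLR4–MD-2. CyP competes with LPS at that complex, and here it arrives at the same time in a twentyfold mass excess, so it should blunt that burst.

Could the preparation itself stimulate the cells and hide the inhibition? Up to 2 µg/mL of the top dose could be something else. However, nuclease, protease and ion exchange treatment reduce the likely stimulants, and trace endotoxin would add little to 1 µg/mL of E. coli LPS while facing the same blockade. A TLR2 agonist would escape it, but would have to rival the LPS response to erase the effect, which seems unlikely after this purification. A CyP-only well would show it. Cell death could mimic inhibition, but the loss would have to be extensive, and my viability stain covers that.

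I predict that TNF-α with 20 µg/mL CyP will be far below LPS plus vehicle, at a rough estimate 80% lower or more and possibly near the unstimulated level, with viability unchanged. An inactive preparation would leave the two about equal.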